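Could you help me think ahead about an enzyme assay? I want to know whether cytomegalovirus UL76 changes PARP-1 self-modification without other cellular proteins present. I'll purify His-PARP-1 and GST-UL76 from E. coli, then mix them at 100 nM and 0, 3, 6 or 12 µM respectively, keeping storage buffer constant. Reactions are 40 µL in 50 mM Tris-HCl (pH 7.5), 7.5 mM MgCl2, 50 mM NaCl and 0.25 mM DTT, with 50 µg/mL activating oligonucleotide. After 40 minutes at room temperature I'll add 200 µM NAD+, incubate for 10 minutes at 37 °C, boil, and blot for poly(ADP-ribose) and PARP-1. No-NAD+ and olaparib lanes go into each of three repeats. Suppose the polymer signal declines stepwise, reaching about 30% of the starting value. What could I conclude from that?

PARP-1 binds DNA ends, becomes active and uses NAD+ to build poly(ADP-ribose), largely on itself. In a purified reaction, the smear running upward from about 116 kDa therefore reports self-modification. Your no-NAD+ and olaparib lanes establish that the signal comes from PARP activity during the incubation, and constant storage buffer excludes a trend caused by added salt or glycerol.

Each addition of UL76 also brings GST, at a 30- to 120-fold molar excess over the enzyme, so it is reasonable to ask whether the tag could be responsible. To remove 70% of the signal, it would need to bind PARP-1, tie up the activating DNA, or consume NAD+ or polymer. GST is a soluble glutathione-binding protein with no appreciable affinity for DNA and no activity that degrades NAD+ or polymer. The molar ratio also sounds more dramatic than the amount: 12 µM GST is roughly 0.3 mg/mL, comparable to the carrier protein routinely added to enzyme assays and far too little for crowding effects. A matched GST-only lane would document this for publication, but I would expect it to resemble your zero lane.

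A reproducible stepwise decline, with equal PARP-1 input and the blot in its linear range, would therefore support the conclusion that UL76 reduces PARP-1 self-modification in a concentration-dependent manner, without needing other cellular proteins. Under these conditions, 12 µM lowers the polymer signal by about 70%, and half-maximal reduction falls in the micromolar range. Judge input from the unmodified enzyme, since modification itself moves PARP-1 out of its usual band.

The assay measures the net effect and leaves the mechanism open, including whether UL76 acts on the enzyme or on its DNA activator. Your question about whether other cellular proteins are required is answered either way: UL76 can lower the signal without them.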